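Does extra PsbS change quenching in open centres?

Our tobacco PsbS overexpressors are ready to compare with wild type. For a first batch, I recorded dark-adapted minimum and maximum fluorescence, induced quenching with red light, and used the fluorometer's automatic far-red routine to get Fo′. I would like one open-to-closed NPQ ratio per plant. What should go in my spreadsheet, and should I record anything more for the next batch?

Add one measurement before comparing genotypes. Put an inert fluorescent standard in the clip, keep your settings, and divide its signal with far-red by its signal without. Call this g. Some fluorometers raise their measuring intensity when their own far-red comes on, which erases part of the small drop from Fo to Fo′. Weakly quenching plants lose proportionally most, distorting your comparison. Use a non-fluorescent blank to rule out an added offset.

In the spreadsheet, divide far-red readings by g, then remove photosystem I fluorescence from all columns. Measure that constant or explore values near 0.3 × Fo. Your ratio is [(Fo/Fo′ − 1) × Fm/Fo] divided by (Fm/Fm′ − 1).

For the next batch, also pulse every 30 seconds through five minutes of recovery, saving F′ immediately before each Fm′. Keeping only almost fully and equally reopened points, fit Fm/F′ − 1 against Fm/Fm′ − 1 leaf by leaf. The slope gives a second estimate of the ratio, from readings too close together for relaxation to matter. Look for agreement before crediting PsbS with any difference.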